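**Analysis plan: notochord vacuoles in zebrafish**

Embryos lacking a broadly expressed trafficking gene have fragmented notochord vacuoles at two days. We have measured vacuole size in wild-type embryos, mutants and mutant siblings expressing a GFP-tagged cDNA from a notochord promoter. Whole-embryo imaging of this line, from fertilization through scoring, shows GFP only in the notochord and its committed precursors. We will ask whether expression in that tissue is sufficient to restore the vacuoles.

Rescue can point to the wrong tissue when a promoter characterized at one age is active elsewhere while the gene is working. That is the concern with pgp-12 rescue of hatching phenotypes in C. elegans, because its embryonic expression extends beyond the excretory cell. Here, the rescuing line itself has been examined in whole embryos over the entire relevant period.

We will therefore compare vacuole size between transgenic and nontransgenic mutants as usual, treating each embryo as one observation and accounting for clutch. Restored vacuoles will be reported as evidence that notochord expression is sufficient.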